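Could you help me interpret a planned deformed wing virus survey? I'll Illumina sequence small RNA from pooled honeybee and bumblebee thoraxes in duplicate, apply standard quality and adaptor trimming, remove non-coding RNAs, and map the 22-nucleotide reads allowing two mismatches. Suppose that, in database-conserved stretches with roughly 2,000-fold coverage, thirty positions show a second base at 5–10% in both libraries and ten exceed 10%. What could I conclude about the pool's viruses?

The first thing to weigh is whether miscalled bases could make conserved positions look variable. After quality trimming, Illumina substitution errors run at roughly 0.1%, approaching 1% at poor positions. At 2,000-fold coverage that means about two to twenty wrong reads, whereas your variants have 100 to 200 or more supporting the same base in both libraries. Some errors recur in particular sequence contexts, so a stray site might be false, but forty at these frequencies are very unlikely to be.

Small RNAs can also acquire untemplated bases, usually U or A, at their 3′ ends. Where one abundant read species dominates coverage, this could mimic a variant in both libraries. It would have to affect most of your sites to change the overall conclusion, which is unlikely where coverage comes from many overlapping reads. You can check by masking the last two bases and looking for each variant at internal positions, on both strands and in reads with different starts.

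The mapping also limits what you can say about the source of the variation. Two mismatches will admit reads from close relatives such as Varroa destructor virus-1, especially in conserved stretches, so compare your second bases with those genomes. A match would still indicate real viral diversity, but from coexisting lineages or recombinants. More divergent reads will be lost, so some diversity will go unseen.

You could reasonably conclude that the pool contains a genetically mixed population of deformed wing virus or its close relatives, with about forty appreciably polymorphic sites in regions that look conserved in the database. The 22-nucleotide reads are consistent with Dicer processing of replicating virus, and their frequencies are approximate guides to variant abundance. You could not say whether the variants coexist within single bees, which host species carries them, or which are linked on one genome. Those questions need individual bees and longer amplicons.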